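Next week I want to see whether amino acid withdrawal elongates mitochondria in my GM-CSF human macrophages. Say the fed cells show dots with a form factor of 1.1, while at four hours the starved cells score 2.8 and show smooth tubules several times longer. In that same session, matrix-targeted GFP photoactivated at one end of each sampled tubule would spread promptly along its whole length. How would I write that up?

I should call it elongation and use form factor to quantify the change.

The occasion for holding back is when dot-like controls and a higher score are all I have. Perimeter²/(4π × area) bottoms out at 1 for a circle, and it climbs when a mitochondrion buds or when several blur together, just as it does when one lengthens. With only that number, I could say no more than that the objects were less circular.

Here I would also have GFP traveling from end to end through visibly longer tubules. A row of separate dots would not share a matrix, and a small bud would not produce a smooth object several times the control length. Because continuity and shape would both be recorded at four hours, I would not be stitching together different stages of a response either.

That leaves no reason to book electron microscopy. I'll plot form factor by donor, put a photoactivation series beside the plot, and write that amino acid withdrawal elongates the mitochondria.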